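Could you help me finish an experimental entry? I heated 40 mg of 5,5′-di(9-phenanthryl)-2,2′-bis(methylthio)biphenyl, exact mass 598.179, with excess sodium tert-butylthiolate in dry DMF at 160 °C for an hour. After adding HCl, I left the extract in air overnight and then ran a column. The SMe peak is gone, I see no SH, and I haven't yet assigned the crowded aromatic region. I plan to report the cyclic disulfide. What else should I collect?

Reporting the disulfide now could overstate your formula by one sulfur, or 32 mass units. These conditions can close your biaryl to a dibenzothiophene, which also lacks SMe and SH signals. That is my leading candidate, although precedent is sparse and your sample must decide.

Request an accurate mass with soft ionization before drawing anything. The neutral values are 570.148 for the dithiol, 568.132 for the disulfide, and 536.160 for the dibenzothiophene. If the last could be a fragment, add sulfur analysis.

Then look near δ 8.6 in CDCl₃ for two bay protons with a coupling of about 2 Hz or less. Your phenanthryl groups have their own downfield protons, but those show larger ortho couplings. Use two-dimensional NMR if they overlap.

Try borohydride on a portion as well. It should reduce a disulfide reversibly and leave the dibenzothiophene alone. For firm proof, compare spectra with material made from dibenzothiophene by 2,8-dibromination, Miyaura borylation and Suzuki coupling. If you need the disulfide itself, try cooler or shorter runs while tracking the sulfur count.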